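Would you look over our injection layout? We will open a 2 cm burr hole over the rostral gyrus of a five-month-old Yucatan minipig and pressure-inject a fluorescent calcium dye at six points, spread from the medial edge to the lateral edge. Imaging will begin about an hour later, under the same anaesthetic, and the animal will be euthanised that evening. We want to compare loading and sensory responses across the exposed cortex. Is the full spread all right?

Yes, use the whole opening. Position within a burr hole becomes a concern when a young minipig is injected, closed up and reopened 1–3.5 months later. By then lateral sites lie under bone, although medial ones remain visible, which is why delayed imaging favours injections near the midline side.

Your imaging starts an hour after injection. Whether that loss comes from skull growth or from healing at the rim, which is unsettled, neither can cover a site in an afternoon. Crowding the six points medially would only cost you the coverage that your comparison needs.

Space them as you intended, steering clear of the sagittal sinus and the cortical vessels, and make sure the objective can reach each one. Take a surface photograph so that you can match responses to positions. If a point is dim, work through the ordinary causes, such as a blocked pipette, poor dye loading or blood on the surface. There will be no reason to remove more bone in search of it.

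Go ahead with all six points, including the lateral ones.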